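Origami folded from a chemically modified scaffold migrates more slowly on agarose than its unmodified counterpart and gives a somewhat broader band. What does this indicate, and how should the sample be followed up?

On its own, it doesn't show that folding has failed. Modifications can change charge, mass, flexibility and dye binding, and random incorporation gives a mixed population, so a modest shift with some broadening is common. The other main possibilities are looser folding, since modifications such as phosphorothioates weaken duplexes, and aggregation, particularly with hydrophobic groups.

Start by running both bare scaffolds beside both folded samples, at equal loading, on a cooled 1.5 to 2% gel with about 11 mM magnesium. A similar shift in the bare scaffold points to the modification itself, while a shift seen only after folding suggests a structural difference. A discrete slower band suggests dimers, and material in the well indicates aggregates.

Then extract the main band and image it by AFM or negative-stain TEM, scoring about 100 particles against the unmodified control. If the shapes and intact fractions match, purify as usual and carry on.

If the particles are open, screen magnesium from about 8 to 20 mM and use a slower ramp that extends to lower temperatures. If they are clumped, reduce the magnesium and scaffold concentrations. Should neither help, check the scaffold for truncation on a denaturing gel and lower the modified fraction. For small wireframes with a phosphorothioate scaffold, try 15 to 20% alpha-thio dNTPs in the PCR, since folding can suffer by about 35% even when synthesis works well. Compare yields by imaging as well as band brightness, because modified DNA may stain differently.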